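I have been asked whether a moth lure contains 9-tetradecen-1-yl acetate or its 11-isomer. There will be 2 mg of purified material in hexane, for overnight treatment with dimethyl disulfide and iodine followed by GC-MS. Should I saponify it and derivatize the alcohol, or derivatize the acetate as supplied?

Sensitivity is the usual anxiety with pheromones, but 2 mg is ample.

What gives me pause is a second functional group in a molecule meant to react at only one. Such groups can divert a derivatization and make one compound look like several. An acetate on the carbon adjoining a double bond is mostly replaced by SMe, giving two isomeric thioethers, with tris(methylthio) products minor even after four days. The corresponding alcohol mainly adds normally, though acid hydrolysis then leaves mostly thioethers.

That exchange needs an allylic oxygen, however. Mine is on C1, and the double bond starts at C9 or beyond, so it is isolated in either candidate. Saponifying would gain me nothing.

I will derivatize the acetate directly and read the ordinary adduct at mass 348. The methyl-end fragment will be m/z 117 for the 9-isomer or 89 for the 11-isomer.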